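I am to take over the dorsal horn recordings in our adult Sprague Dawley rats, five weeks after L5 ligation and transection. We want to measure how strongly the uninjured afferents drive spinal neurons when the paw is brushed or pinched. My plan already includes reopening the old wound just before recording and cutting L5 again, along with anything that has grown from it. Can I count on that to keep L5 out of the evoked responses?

I can, provided I cut everything. By five weeks, the severed axons will have bypassed the tie and rejoined the sciatic nerve. That connection conducts by week two and reaches the paw around week three or four, so my brush would otherwise excite L5 fibers too. Re-cutting the stump and all regrowth abolishes evoked L5 responses.

The dissection is therefore where my effort belongs. The new strand leaves ventrally, just proximal to the suture, and I could easily overlook it from above. It starts out translucent and whitens with time. I need the dissecting microscope and a clear view beneath the knot, since trimming only the old tied end would leave the bypass working.

What else will the cut change? It will silence almost all spontaneous L5 firing, and that might shift dorsal horn excitability. I should describe my measurements as spared input recorded after acute interruption of L5.

I'll keep the plan: free the stump and every bit of regrowth, divide them at the original injury site, and start recording straight afterward.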